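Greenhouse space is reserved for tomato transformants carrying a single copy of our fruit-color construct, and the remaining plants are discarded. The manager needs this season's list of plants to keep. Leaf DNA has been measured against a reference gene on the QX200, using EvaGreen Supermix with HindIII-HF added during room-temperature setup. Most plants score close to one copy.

1. Postpone selection. HindIII-HF may barely cut in this mix at room temperature, letting tandem inserts pass as single copies.
2. Confirm that its sites separate copies and spare both amplicons.
3. Test locally, since evidence is limited. Incubate 140 ng of DNA with 5.5 U of enzyme in 22 µL of 1× supermix for 15 minutes, both at room temperature and at 37 °C.
4. Run a gel with uncut and conventionally digested controls to see which condition gives the digested smear.
5. Remeasure under that condition, probably 37 °C. Choose plants once a predigested sample agrees, because smears can hide linked copies.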